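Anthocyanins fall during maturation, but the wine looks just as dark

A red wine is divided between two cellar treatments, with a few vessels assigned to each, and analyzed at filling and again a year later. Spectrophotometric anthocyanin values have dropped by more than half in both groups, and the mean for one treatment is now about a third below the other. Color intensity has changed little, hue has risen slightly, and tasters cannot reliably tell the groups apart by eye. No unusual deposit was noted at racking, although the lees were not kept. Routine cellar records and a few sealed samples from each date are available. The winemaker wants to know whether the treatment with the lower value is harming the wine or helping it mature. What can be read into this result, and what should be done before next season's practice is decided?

This looks like normal maturation, and the gap between treatments may be only scatter among vessels. Free anthocyanins are mostly colorless at wine pH, and over the first year many become polymeric and other derived pigments that show more of their color. The assay value can therefore halve while the wine stays dark and shifts slightly toward brick.

First check the method and plot each vessel. Subtracting bisulfite-resistant color from total color in acid leaves a small, unstable remainder once about half the pigment is polymerized. Matched new barrels can then vary by 30 to 50% despite uniform color, so a few could differ by a third by chance. Other vessels may vary less. If the gap is real, it could reflect faster conversion, losses to oxidation or the lees, or different SO2 or pH.

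Run the sealed samples together by the Somers method, reading 520 nm after bisulfite for resistant pigment, after acetaldehyde for color without SO2 bleaching, and in 1 M HCl for total pigment. The filling samples have aged too, so rely mainly on comparing treatments. More resistant pigment, in absolute terms, with equal color supports conversion. No gain, together with more browning, greater SO2 consumption or higher volatile acidity, suggests oxidative loss. HPLC or the pH-differential assay may give steadier anthocyanin values, so try one on the same samples before adding vessels.

Keep current practice until those results and a blind tasting are in. If the treatments match or conversion is confirmed, and the wine tastes sound, choose on style and cost, ideally rechecking after six months in bottle. Next season, keep the lees and judge mainly by color and resistant pigment.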